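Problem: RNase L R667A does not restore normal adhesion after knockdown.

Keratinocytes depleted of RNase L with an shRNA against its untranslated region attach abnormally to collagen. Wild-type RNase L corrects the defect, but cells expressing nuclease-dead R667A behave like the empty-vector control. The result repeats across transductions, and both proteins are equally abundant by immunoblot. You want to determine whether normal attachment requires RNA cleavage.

Explanation: R667A may alter conformation or partner binding as well as abolishing cleavage. Even an established, well-expressed dead mutant can fail where a differently inactivated variant rescues fully. Another active-site mutant could share the defect.

Procedure:

1. Add an independent route to inactivity, which is the most important change. Pair R667A with Y312A, which impairs binding of the activator 2-5A in another domain. K240N/K274N is optional. Give priority to the single contact residue, since altering motifs can disturb how domains hold together.
2. Include residues 1–335, which lack the nuclease domain but preserve the interaction domain. Avoid relying on the shorter E265X truncation, which cuts into it.
3. Express all variants at matched levels in the depleted cells, alongside wild type and empty vector.
4. Assay ribosomal RNA cleavage after transfecting 2-5A or poly(I:C). Use cells without endogenous activity and, ideally, your keratinocytes too.
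5. Measure attachment, and tabulate activity against rescue for every variant.

Reading the outcome: One verified inactive variant that restores attachment argues that cleavage is dispensable, however many others fail. If every mechanistically distinct variant fails, a requirement for cleavage is more plausible but unproven. With R667A alone, report that it did not rescue and that dependence on catalysis is unresolved.

Cautions: Y312A retains its catalytic site, and a bulk assay can miss weak or selective cleavage. Check it for residual activity, and seek stronger confirmation by testing the fragment in knockout cells. Evidence that these variants separate cleavage from cell behavior is thin and may not carry over to adhesion, so rely on measurements in your own system. Before attributing the failure of R667A to a lost partner, compare its binding with that of wild type by co-immunoprecipitation.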